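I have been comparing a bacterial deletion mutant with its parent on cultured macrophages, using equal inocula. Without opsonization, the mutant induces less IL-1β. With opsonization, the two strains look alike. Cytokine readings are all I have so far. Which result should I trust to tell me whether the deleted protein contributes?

Neither settles it alone. Opsonization might deliver extra mutant into the cells and cover its deficit, but it can also suppress IL-1β signaling, and release sometimes needs no ingestion. Repeat both conditions together, measuring uptake beside cytokine. After half an hour of contact, kill outside bacteria with antibiotics, wash, and plate the lysed macrophages. Use several inocula so you can compare strains at equal intracellular counts within each condition. A deficit that reappears among opsonized bacteria at matched loads supports masking by extra uptake. Without that evidence, or a verified uptake block in both strains, leave the explanation open.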